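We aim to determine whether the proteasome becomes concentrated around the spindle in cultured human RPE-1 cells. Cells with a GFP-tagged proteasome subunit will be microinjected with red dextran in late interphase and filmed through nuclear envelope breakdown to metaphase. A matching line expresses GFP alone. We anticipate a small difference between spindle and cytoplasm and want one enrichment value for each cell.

The customary analysis divides GFP by dextran, which assumes that dextran spreads evenly. In early C. elegans embryos it does not, because it accumulates in the spindle region after envelope breakdown. We cannot assume either outcome for human cells, but the same behaviour would mask some or all of a small enrichment. The reference will therefore be chosen first.

1. We will inject our dextran into a few GFP-only cells and film mitosis.
2. Once GFP has finished redistributing, we will calculate spindle intensity over cytoplasmic intensity for each colour.
3. Agreement near one will qualify the dextran. A clearly higher or lower dextran value will exclude it. Equal values above one will prompt an examination of optics and accessible volume.
4. If dextran is excluded and a tracer is still wanted, labelled polyethylene glycol will be the first substitute put through these steps.

Unless a tracer qualifies, we will subtract background, correct bleaching, and divide each cell's spindle GFP by its mean GFP before mitosis. We will then separately compare spindle-to-cytoplasm ratios between the tagged and GFP-only lines.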